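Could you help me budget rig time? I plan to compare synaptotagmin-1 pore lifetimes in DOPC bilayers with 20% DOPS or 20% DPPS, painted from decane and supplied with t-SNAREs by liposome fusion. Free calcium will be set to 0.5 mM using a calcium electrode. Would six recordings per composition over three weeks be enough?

Uncertain free calcium often spoils such comparisons, but your electrode takes care of that. Before counting replicates, though, ask whether the distinguishing ingredient can get into each one. Repetition averages out scatter, but cannot correct a loss that recurs in every preparation. DPPS dissolves too poorly in decane to be painted reliably. Your three weeks would go on failed seals or membranes with an unknown DPPS deficit, probably understating its effect. Filling the schedule with DOPS instead would leave saturated packing untested.

Six each is a reasonable start once you change the preparation. For both compositions, make a 30 mM suspension in water and add 1 µL of t-SNARE liposomes to 5 µL of it. Allow 60 minutes per cup for vacuum drying over the aperture. Mount promptly, add trans buffer, press to unblock the hole, add cis buffer, and reseal using a brush wetted only with decane. You can drop the liposome fusion step from your timetable, but book that drying hour before every recording.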